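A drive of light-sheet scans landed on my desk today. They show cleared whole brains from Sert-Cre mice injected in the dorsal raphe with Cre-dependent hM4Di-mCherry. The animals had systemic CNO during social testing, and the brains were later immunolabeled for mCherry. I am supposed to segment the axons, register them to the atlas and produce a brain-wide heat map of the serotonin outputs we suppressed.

The mCherry is fused to the receptor, so my segmentation will trace receptor accumulation. Scanning the whole brain cannot recover axons carrying undetectable amounts, yet CNO at the raphe could quiet those too. My map might therefore look falsely selective.

I will request brains with unfused mCherry and comparable vectors, injections and expression times, check that similar raphe cells are labeled, and clear, stain and scan them identically. Any additional territory will count as potentially affected. I cannot predict the gap for these neurons, so today's map gets the title "Receptor distribution."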